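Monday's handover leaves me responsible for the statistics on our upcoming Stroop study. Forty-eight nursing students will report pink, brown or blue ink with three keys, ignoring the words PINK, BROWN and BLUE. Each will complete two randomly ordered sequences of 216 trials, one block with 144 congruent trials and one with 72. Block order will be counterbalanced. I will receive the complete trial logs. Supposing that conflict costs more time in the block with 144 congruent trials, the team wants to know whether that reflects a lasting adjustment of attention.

My instinct is to control for the previous trial's congruency and call the rest sustained attention. But in first blocks of three-colour keypress Stroop tasks, that takes away only about half of the block effect. Accounting for whether the word needed the same key at its last appearance takes it all away. Findings vary among labs, so I need to test this on our logs.

I can see the imbalance in our design. Such matches, which are answered faster, have probability p on congruent trials and (1 − p)/2 on incongruent trials, where p is the congruent proportion. That gives two-thirds against one-sixth in one block, and one-third against one-third in the other. Half of any matching benefit therefore turns up as a block effect.

I will work in this order.

1. Using the untouched logs, I will trace each word to its latest appearance within that student's block, with no limit on distance. I will code `match` as +0.5 for the same required key and −0.5 for a different one.
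2. I will discard first appearances and any trial where the current, previous or traced response was wrong.
3. If block order alters the effect, I will use first blocks alone, at the cost of half the data.
4. I will fit multilevel response-time models of `congruency * block_type` on identical rows, once with `match` and once without.
5. I will add previous-trial response repetition and separate match terms for lags of 1, 2, and 3 or more, since immediate repeats could inflate a single term.

If the interaction ends near zero with a narrow interval, I will write that recent word history can account for it, naming no mechanism. If it hardly moves, I will show both models and keep the unadjusted estimate. If part survives, I will report that part and propose extra words with equal congruency proportions across blocks, to separate control from learned pairings.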